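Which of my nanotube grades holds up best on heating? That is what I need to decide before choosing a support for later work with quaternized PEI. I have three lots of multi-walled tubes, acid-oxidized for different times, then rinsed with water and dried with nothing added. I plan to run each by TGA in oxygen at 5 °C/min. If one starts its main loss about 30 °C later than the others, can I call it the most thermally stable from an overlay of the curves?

Yes, you can compare those curves directly, provided the runs are made alike and the difference holds on repeating them.

Trouble arises when TGA is used to measure how much coating a combustible support carries. Oxidized multi-walled tubes coated with quaternized hyperbranched PEI lose far more below 400 °C in oxygen than their nitrogen-based polymer estimate and the bare tubes' loss explain. The likely cause is that some tube carbon burns with the coating, so assigning the whole extra loss to polymer would overstate the loading.

Your samples have nothing added. There is no coating to quantify, and you aren't using one sample as a blank for another. Each curve describes how that lot loses mass in oxygen, which is exactly your question.

The ordinary procedure will do:

1. Dry all three lots in the same way, so that differing moisture doesn't confuse the start of the curves.
2. Load similar small masses into the same type of pan, spread in a similar way.
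3. Use the same oxygen flow and the same 5 °C/min ramp, continuing until the main combustion step is complete.
4. Express each curve as a percentage of its initial dry mass, and overlay them.
5. Pick one definition of stability and use it throughout, such as the extrapolated onset of the main loss. The temperature of fastest loss, read from the derivative curve, is a useful companion.
6. Repeat the runs to see how the gap between lots compares with the scatter within a lot.

Give the atmosphere and heating rate with your temperatures, because onset values depend on both. You need no nitrogen analysis or weighed polymer mixtures for this comparison.

If the 30 °C delay stands clear of the run-to-run scatter, report that lot as the most thermally stable of the three under your conditions.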